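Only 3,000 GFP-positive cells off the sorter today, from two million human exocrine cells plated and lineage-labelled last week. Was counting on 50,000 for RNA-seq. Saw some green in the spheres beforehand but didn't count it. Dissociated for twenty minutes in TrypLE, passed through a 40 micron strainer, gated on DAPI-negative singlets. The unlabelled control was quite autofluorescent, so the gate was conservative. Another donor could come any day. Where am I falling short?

My best bet is that most cells were lost before the GFP gate. Exocrine cultures lose many cells in the first week, and twenty minutes of TrypLE often leaves clumps that stay on the strainer. Low labelling and a tight gate come next.

Today's sort file should separate these. If you had only about 30,000 live singlets and 10% were green, recovery is the problem. If you had 300,000 and 1% were green, it's labelling or gating. Replot GFP against a neighbouring channel such as PE: autofluorescence runs diagonally, while real GFP sits off that line, allowing a better gate. Check the abort count too.

Next donor, transduce on isolation day. If you use adenoviral amylase-Cre, do it overnight at 4°C, then wash and move to 37°C for expression. The amylase promoter fades quickly in warm culture, and cold keeps the cells acinar during the long exposure.

Count total and green cells in a spare well before harvest. If few are green, titrate the virus, with CMV-Cre as a control if you use a floxed reporter. Dissociate at 37°C, triturating every five minutes until mostly single under the microscope. Wash with DNase in magnesium-containing buffer, rinse and inspect the strainer, and sort with a 100 µm nozzle, keeping cells in 2% BSA with 10 µM Y-27632.

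Keep today's cells if you can, lysed and at minus 80°C. Three thousand is enough for low-input RNA-seq such as SMART-Seq, so sort future samples straight into lysis buffer and use that method throughout.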